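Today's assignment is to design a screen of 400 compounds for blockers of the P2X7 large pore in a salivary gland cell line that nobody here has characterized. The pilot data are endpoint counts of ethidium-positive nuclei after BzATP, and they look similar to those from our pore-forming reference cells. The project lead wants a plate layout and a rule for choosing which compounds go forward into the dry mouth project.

Before screening anything, I should test TO-PRO-3 alongside ethidium and compare when each enters. Every hit will depend on these cells having a large pore to block, and the pilot does not establish that. Ethidium bromide is only 394 Da as the salt, against 671 Da for TO-PRO-3. Cells can reach the reference's ethidium count while excluding the larger dye, so I could end up ranking 400 compounds against the wrong permeability.

My first plate will therefore qualify the cells.

1. I will give gland and reference cells each dye in parallel wells, with vehicle, BzATP, and BzATP plus a selective antagonist.
2. I will verify that BzATP raises intracellular calcium, that this requires calcium outside, and that the antagonist reduces it.
3. Holding pH steady at 37°C, I will collect frames every few seconds for 20 minutes or more. Ethidium needs 543 nm excitation and collection near 605 nm, while TO-PRO-3 needs 633 and 661 nm.
4. Leaving out shedding cells, I will record percentage positive and onset, using each dye's vehicle mean plus three standard deviations as its threshold.
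5. I will score blebbing in the movies, and caspase-3 activation and viability about 20 hours later.

Antagonist-sensitive entry of both dyes lets me proceed. Ethidium alone will then serve for ranking inhibition, with those three treatments as controls on every plate. If the reference excludes TO-PRO-3, I troubleshoot. If only the gland cells exclude it, even with longer or stronger stimulation, I report ethidium permeability without a detectable large pore under these conditions and move the screen to the reference cells.

In that case I would also retest differentiated gland cultures and seek truncated receptors with splice-junction PCR and an antibody independent of the C-terminus. The truncation link is correlational and rests on one epithelial line. Neither dye identifies ethidium's route, and their different charges prevent an exact size estimate.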